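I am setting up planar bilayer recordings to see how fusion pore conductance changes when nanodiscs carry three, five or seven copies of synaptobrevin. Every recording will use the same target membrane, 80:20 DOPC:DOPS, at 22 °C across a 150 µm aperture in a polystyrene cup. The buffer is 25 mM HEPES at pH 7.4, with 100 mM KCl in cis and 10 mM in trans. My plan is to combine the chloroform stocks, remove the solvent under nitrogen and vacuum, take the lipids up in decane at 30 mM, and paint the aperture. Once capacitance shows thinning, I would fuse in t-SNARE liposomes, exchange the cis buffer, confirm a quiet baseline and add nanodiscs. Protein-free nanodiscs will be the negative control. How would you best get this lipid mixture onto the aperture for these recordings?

Both of your lipids have dioleoyl chains and are fluid far below 22 °C, so you need no heating and have little reason to expect them to separate. Combining them in chloroform mixes them thoroughly. DOPS alone can be awkward to dissolve in an alkane, but at 20% in DOPC it should go into decane at 30 mM, an ordinary painting concentration. Chloroform would attack the polystyrene cup, but your nitrogen and vacuum steps remove it beforehand.

The main argument for another method is that a painted bilayer retains some decane, making it thicker and mechanically different from a solvent-free membrane. That could influence absolute pore conductance or lifetime. Your comparison, though, is between three, five and seven copies of synaptobrevin in the same target membrane, so the solvent is a shared condition. Folding monolayers would reduce it, but would mean establishing a different technique, with membranes that can be less receptive to liposome fusion. You need that fusion to deliver the t-SNAREs, and a painted film with the saltier solution on the cis side suits it well.

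Could the film itself give you false pores? An unthinned plug would show up as low capacitance, and a leaky bilayer would fail your quiet baseline, which sensibly comes after liposome fusion and buffer exchange. Protein-free nanodiscs then test whether the discs disturb the membrane without synaptobrevin. A 150 µm aperture is also a reasonable compromise, small enough for low noise and stability while leaving enough bilayer for liposomes to find. None of this points to a weakness in how you are delivering the lipid.

I would paint it from decane just as you propose. Prime the rim of the clean, dry aperture with a little of the same solution and let it dry, then add the buffers, draw a small amount across the hole and wait for the capacitance to level off. I am confident this is a suitable method for your comparison, although the absolute conductances will be those of pores in a decane-containing bilayer.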